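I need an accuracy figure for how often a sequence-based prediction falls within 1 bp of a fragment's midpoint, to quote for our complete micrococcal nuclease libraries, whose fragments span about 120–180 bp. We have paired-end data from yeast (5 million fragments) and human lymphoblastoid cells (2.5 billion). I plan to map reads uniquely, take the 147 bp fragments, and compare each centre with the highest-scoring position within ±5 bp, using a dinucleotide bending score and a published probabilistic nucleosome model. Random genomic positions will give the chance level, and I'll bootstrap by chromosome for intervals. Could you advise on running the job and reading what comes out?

I first compare what is being measured with what will be quoted. The test uses only 147 bp fragments, but the figure is meant to cover everything from 120 to 180 bp. Discarding reads costs little precision at these depths, so my concern is whether that length is special.

It is special in just the way that matters. A 147 bp fragment is especially likely to have been trimmed to both edges of the core, putting its midpoint near the dyad. Other lengths often reflect uneven trimming. An extra 4 bp at one end moves the midpoint by 2 bp, turning a perfect prediction into a miss. An extra 10 bp moves it half a helical turn, out of phase with the bending signal. Such asymmetry should be common, and 147 bp fragments are probably only a few percent of each library, so I expect a substantial overestimate. Bootstrapping by chromosome would only put tight intervals around it.

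I also wonder about the nuclease's preference for cutting at A/T. At one fixed length, the cuts sit at fixed offsets from the centre, where a model could pick them up, and random positions would not control for that. This is probably secondary, and I would check it by rescoring with only the central 120 bp or so.

I would therefore score all uniquely mapped fragments, or a random sample of a few million per species, regardless of length. I would plot accuracy by length and quote the abundance-weighted total for each species and predictor. Even lengths have half-integer midpoints, so I would fix a rounding rule and apply it to the random controls too, keeping chance near 3 in 11, or 27%. I expect accuracy to peak near 147 bp, with the whole-library figure considerably closer to chance. The 147 bp result should be quoted only as a labelled subset.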